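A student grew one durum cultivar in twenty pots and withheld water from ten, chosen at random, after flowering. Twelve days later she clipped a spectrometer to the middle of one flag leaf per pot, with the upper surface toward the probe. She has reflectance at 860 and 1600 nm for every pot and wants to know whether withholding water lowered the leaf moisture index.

Calculate N = (R860 − R1600)/(R860 + R1600) for each pot, where R is reflectance, and compare the groups directly.

To see why this works, write a reading as N = T + bL + error. Here T is the treatment's mean upper-face index, b is the shift on turning a leaf over, and L is 1 for an underside and 0 otherwise. In wheat flag leaves, b tends to be positive because the underside returns more near-infrared light and less at 1600 nm. That apparent wetness probably comes from structure or composition, since the strong water bands favor the upper face.

Averaging gives an expected group mean of T + bp, where p is the fraction of underside readings. Mixing faces can therefore distort a comparison, and would call for testing the index for face bias or fitting water thickness with a leaf model.

Here the probe always saw the upper surface, so p is zero and the term vanishes in both groups. Run Welch's t-test with ten pots per group, and report the index difference with its 95% confidence interval.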